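Dear colleague,

A yeast biologist would naturally assume that the standard laboratory strain shows what normal free heme looks like. In fact, it has a damaged regulator, Hap1, which raises the level. A sensor chosen to suit that strain usually sits nearly empty in yeast with working Hap1, so healthy cells seem starved of heme.

A familiar stock can carry an oddity unrelated to its job, and the experiment gets the blame. That brings me to your flies.

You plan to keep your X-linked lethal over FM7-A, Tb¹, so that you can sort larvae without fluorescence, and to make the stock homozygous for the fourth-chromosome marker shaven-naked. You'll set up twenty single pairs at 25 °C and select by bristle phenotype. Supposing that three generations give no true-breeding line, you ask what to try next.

You too are trusting a standard stock in a respect for which nobody chose it, and any defect there will look like a property of your mutations. The balancer is your laboratory yeast, and its fourth chromosome is your Hap1. You would find no shaven balancer males, and might infer a genetic interaction or spend months on more pairs.

The particular defect is known. FM7-A is an X;4 translocation. Its large piece carries Bar and Tubby, while its essential X tip and rDNA are attached to an unmarked fourth. A male with two shaven fourths has lost that tip and dies. Since your lethal kills the other sons, the stock cannot become fixed.

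The yeast worker can recalibrate or change sensors, but you must change chromosomes. If Tubby is indispensable, cross in the free duplication Dp(1;f)1187, which supplies the tip and rescues these males. Otherwise, rebalance the lethal over FM7c first, and then make shaven homozygous, which also clears out the translocated fourth.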